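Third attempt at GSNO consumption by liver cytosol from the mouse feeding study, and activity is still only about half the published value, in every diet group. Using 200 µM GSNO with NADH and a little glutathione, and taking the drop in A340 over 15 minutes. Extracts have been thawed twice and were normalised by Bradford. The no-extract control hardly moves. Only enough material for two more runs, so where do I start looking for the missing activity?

Start with the 15 minute window, which may be averaging a fast initial rate with a plateau. Consuming all 200 µM GSNO and equimolar NADH lowers A340 by about 1.4 in a 1 cm cell. If your drops approach that, or the limit set by your NADH, you are running out of substrate.

Before using more extract, check these:

- Look for curvature in any saved traces and recalculate from the earliest linear section.
- Check the path length. A 200 µL well in a 96-well plate is about 0.55 cm, so assuming 1 cm nearly halves the result. Use the combined extinction coefficient of 7.06 per mM per cm.
- Compare the paper's temperature, pH and protein assay. Working at 25 rather than 37 °C could explain a twofold gap.

For the first run, use a small pool at three protein levels, say 25, 50 and 100 µg/mL, with fresh 200 µM NADH. Start with GSNO, read every 10 seconds for three minutes and subtract a no-GSNO control. Rates should scale with protein. Include fresh cytosol from a spare liver if possible, since much higher activity there would suggest storage or thawing damage.

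Aliquot everything at that thaw, then use the last run for the diet comparison. If activity stays low but linear, identically handled groups can still support a relative comparison.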